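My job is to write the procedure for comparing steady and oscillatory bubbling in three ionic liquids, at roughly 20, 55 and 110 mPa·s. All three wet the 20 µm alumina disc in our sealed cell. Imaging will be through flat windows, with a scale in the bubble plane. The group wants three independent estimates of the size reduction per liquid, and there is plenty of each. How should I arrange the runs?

Optical distortion is the usual objection to bubble sizing, but flat windows and an in-plane scale cover that. What bothers me more is reusing one part for every measurement. A part can carry its history forward, and then a reading labelled "untreated" really means "treated a while ago".

This disc does have a history. After oscillation in such liquids, its steady bubbles are some 25–45% smaller, probably because each reversal draws liquid in and tightens the gas passages. Shuffling the modes would lower my baselines and undersell the oscillator. It might also scramble the ranking of the liquids, since I can't predict the carryover from viscosity alone. Could I just wait between modes? The evidence on recovery is thin: it may take half an hour, or it may need drying, and a flat reading wouldn't prove that it had happened.

Each run must therefore have its entire baseline recorded before any oscillation reaches the disc. I'll start clean and dry, set up on steady gas, and valve off the cell for tuning. Once size is stable, I'll record thirty minutes of baseline, whose slope will estimate drift. Then I'll switch, match outlet flow, let size settle and record thirty minutes of oscillation. That makes one replicate. Before each of the others, I'll drain, clean and dry both cell and disc, refill, and confirm that the liquid's original steady diameter has returned before switching the oscillator in.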